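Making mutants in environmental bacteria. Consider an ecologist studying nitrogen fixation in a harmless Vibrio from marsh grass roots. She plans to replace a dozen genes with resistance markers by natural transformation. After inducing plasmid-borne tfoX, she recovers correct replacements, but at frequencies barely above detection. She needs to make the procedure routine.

The customary remedy is to delete dns, whose product degrades donor DNA, but this assumes that the cells are otherwise ready to take DNA up. TfoX bypasses chitin sensing, yet several uptake and integration genes also require QstR. Because qstR often depends on quorum sensing, through wiring that differs even within a species, an induced cell may remain barely competent.

The cheaper first test is to supply both regulators. The investigator places qstR after tfoX in one inducible operon, borrowing genes from another Vibrio if convenient. She compares it with tfoX alone and empty vector in replicate cultures given equal donor DNA. Frequency is resistant colonies divided by viable cells, and a large rise suggests that QstR was limiting.

Strains with rare but genuine transformants are the best prospects and may improve by two orders of magnitude. Efficient strains have little to gain, and wholly negative strains may stay negative. These expectations rest on few strains, so her own comparison must decide whether further troubleshooting is needed.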